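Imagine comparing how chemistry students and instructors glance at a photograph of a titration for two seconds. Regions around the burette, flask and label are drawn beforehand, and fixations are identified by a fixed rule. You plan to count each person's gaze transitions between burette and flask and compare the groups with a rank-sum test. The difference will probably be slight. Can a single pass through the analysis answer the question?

Follow the numbers from the eye to the test. The tracker records positions, a fixed rule turns them into fixations, and the predrawn boundaries assign each fixation to a region. A person's score is then n(burette to flask) + n(flask to burette), where n counts consecutive pairs of fixations. Those scores determine the ranks, and the ranks determine the test statistic. The result is therefore a function of the recordings alone.

A second input appears when regions are learned as hidden states through random fitting. For three-state hidden Markov models of two-second gaze on film stills, fitted in SMAC with HMM with within-condition scaling and one principal component, the seed shifts accuracy by a few points and changes whether weak classification is significant. That calls for refitting under 10 preset seeds.

Your regions are set in advance, so no seed enters the chain. Variation between people remains, and the rank-sum test already addresses it. Count the transitions, run the test once, and report the difference with its p value.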